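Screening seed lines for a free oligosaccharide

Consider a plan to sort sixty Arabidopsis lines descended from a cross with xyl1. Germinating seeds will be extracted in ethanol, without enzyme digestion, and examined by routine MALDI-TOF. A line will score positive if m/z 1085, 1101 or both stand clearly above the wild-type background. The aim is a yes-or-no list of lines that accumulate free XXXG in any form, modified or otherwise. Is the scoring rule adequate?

An ambiguous peak needs resolving when its possible identities lead to different conclusions. The peak at 1085 is the sodium adduct of XXXG. The one at 1101 has two candidates, because germinating xyl1 seeds yield extracts containing oxidized XXXG. That compound's sodium adduct, at 1101.333, merges on a routine instrument with the potassium adduct of the ordinary sugar, at 1101.312.

This overlap matters when the quantity sought is unmodified XXXG. An analyst must then establish what 1101 contains before counting it, for example by negative-mode LC-MS/MS, which separates the ordinary sugar at 1061 from the oxidized one at 1077.

The present screen, however, accepts XXXG in any form. A potassium adduct makes the line positive, as does an oxidized sodium adduct or any blend of the two. Further analysis to distinguish them would not move a single line from one column to the other.

Apply the rule as planned. Run wild-type and xyl1 extracts alongside the samples, score either peak as positive, and head the results column "free XXXG, any form."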